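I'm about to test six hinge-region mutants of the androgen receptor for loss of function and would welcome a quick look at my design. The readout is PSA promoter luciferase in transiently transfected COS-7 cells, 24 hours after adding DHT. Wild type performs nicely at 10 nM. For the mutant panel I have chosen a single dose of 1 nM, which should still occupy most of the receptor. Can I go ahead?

You could wrongly score every mutant as normal, because even wild type may barely activate PSA at 1 nM. Occupancy does not predict output, and this promoter can climb steeply only at higher doses. Not every lab finds this, so first titrate wild type with vehicle and 0.1, 1, 2, 3, 5 and 10 nM on both PSA and a tandem-element TATA reporter. The latter should respond well at 1 nM. If so, compare your mutants on it at several doses, then confirm on PSA wherever wild type is clearly induced.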